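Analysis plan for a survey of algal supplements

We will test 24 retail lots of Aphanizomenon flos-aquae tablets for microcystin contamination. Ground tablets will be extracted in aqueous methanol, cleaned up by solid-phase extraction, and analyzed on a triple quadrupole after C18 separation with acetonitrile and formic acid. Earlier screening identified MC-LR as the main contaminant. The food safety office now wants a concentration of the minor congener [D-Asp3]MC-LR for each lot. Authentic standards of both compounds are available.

The central decision is to measure fragments that show which residue has lost its methyl. MC-LR can occur with dmAdda variants, which lack a methyl on the Adda backbone and share the analyte's precursor. Some coelute with the analyte and also form the usual 135.1 and 213.1 products, so retention and ion-ratio criteria can accept an overestimate. At equal response, the fractional error is the interferent amount divided by the analyte amount, which makes a minor analyte especially vulnerable.

1. We will calibrate and quantify on 981.5 → 539.3, with 375.2 as qualifier and 599.4 as further confirmation. These transitions will be validated on our instrument with the authentic standard.

2. Every injection will also record 553.3, 361.2 and 585.3 from 981.5. These differ from the three target fragments by 14 Da, and their joint appearance under the analyte will be flagged as dmAdda interference.

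3. We will verify elution order on our column. [Dha7]MC-LR shares the quantifier and must be separated, so MC-LR will serve as its approximate retention marker. The O-demethylated isomer shares the qualifier but should elute much earlier.

4. Quantitation limits will be established on the weaker, selective ions. If sensitivity is inadequate, we will lengthen dwell times or concentrate the extracts.

5. We will retain 135.1 and calculate three concentrations per lot, from 539.3, 375.2 and 135.1, each against the standard. Agreement of the first two will support the result, and an excess in the third will suggest hidden isomers. This comparison requires actual tablet extracts, because standards and spiked blanks will not expose the interference.

6. We will report the 539.3 value when it is qualified. Lots measurable only on 135.1 will be reported as summed isomers.

Typical dmAdda levels are uncertain, so no fixed correction will be applied. Their identification will be described as tentative because it lacks authentic standards.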